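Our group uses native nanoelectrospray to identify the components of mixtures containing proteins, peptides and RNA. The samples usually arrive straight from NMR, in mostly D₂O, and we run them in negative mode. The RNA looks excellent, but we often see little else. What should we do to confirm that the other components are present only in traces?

Run a matched sample in H₂O, keeping concentration and emitter size unchanged, and record both polarities for both solvents. Heavy water can make abundant proteins and peptides almost invisible as anions, probably through extensive sodium attachment, whereas RNA and extremely acidic proteins largely escape. Suspect this if D₂O brings more sodium adducts and lowers signal-to-noise far more in negative than in positive mode. Openings near 1 µm, ammonium acetate or in-source activation can restore part of the signal, though activation may disrupt complexes. The evidence is narrow, so check each system and measure amounts independently.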